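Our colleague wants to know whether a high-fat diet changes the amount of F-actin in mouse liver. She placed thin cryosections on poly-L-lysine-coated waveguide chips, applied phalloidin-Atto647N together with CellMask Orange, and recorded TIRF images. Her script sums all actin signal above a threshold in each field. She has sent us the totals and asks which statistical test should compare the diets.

Those totals are not ready for testing. On waveguide chips, pairing phalloidin with CellMask leaves dense bright spots that phalloidin alone does not, and her threshold would count them as actin. Switching to Atto565 will not help, because it is affected too. She should put adjacent sections on separate chips, one per stain, and compare diets using the phalloidin-only sections, after checking that nearby bare waveguide is clean. In her existing images, anatomically plausible actin remains interpretable, but scattered dense spots should be excluded and reported as probable co-staining artifacts. The size of the bias is unknown.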